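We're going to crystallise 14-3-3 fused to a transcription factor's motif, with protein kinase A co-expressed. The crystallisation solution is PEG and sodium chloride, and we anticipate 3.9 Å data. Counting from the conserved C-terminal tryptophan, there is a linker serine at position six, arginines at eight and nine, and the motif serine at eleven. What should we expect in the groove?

Many would worry about sulfate mimicking phosphate, but your solution contains none.

What catches my eye is that a connecting piece shares the enzyme's attention with the real substrate. Catalysts act on anything susceptible, and their side products can masquerade as the goal. In some RNA sequencing libraries, the primer gives rise to false tags, possibly because the enzyme copies the primer itself. Your linker could similarly become a false motif, leaving your model five residues out of register.

Normal binding remains a reasonable first guess. However, sparse evidence suggests that the kinase can phosphorylate a serine placed like your sixth residue, which 14-3-3 can then hold backwards. Measure between the alpha carbons of the bound residue and each nearby tryptophan, including symmetry mates. Position six reaches about 21 Å at most, so longer distances exclude it, while a short one settles nothing. Count residues along the connecting density and refine both directions. For a stronger test, make the linker free of serine and threonine and compare maps.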